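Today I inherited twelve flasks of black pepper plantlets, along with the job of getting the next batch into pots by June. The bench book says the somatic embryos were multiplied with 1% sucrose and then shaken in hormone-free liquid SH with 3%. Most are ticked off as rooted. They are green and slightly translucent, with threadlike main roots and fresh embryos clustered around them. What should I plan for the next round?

Those threadlike taproots, together with glassiness and embryos that are still multiplying, point to the conversion sugar. A tick under "rooted" misses all three signs. Pepper converted on sucrose often looks like this, and I should expect only about half to establish, even if I add a charcoal rooting stage.

For the next round, I will swap all the sucrose for 30 g/L glucose in full-strength, hormone-free liquid SH at pH 5.8. I will change the liquid after 15 days. At about a month, plantlets should have stout, branching taproots and be ready to go directly into equal parts sand and potting soil, bagged for 15 days. Nearly all ought to live in a controlled room. My stocks stay on 1% sucrose, as 3% glucose would hold back multiplication.

This advice rests on only two closely related varieties, so ours needs checking. I will begin with three flasks of each sugar, grade root thickness, branching and glassiness, and decide by hardened plants per starting embryo.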